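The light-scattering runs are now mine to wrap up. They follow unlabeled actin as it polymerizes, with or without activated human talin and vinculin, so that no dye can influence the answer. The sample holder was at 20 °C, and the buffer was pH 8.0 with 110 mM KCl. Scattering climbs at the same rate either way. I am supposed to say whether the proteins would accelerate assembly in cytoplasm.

I cannot tell yet. Removing the dye does nothing about salt screening, which can silence this pair in cool, alkaline buffer. Warmth and neutral pH favor assembly and can reveal the activity. I will therefore combine 100 mM KCl with 37 °C and pH 7.0, set at that temperature, and compare the steepest scattering rise against actin alone. To prove the proteins are competent, I will repeat in 25 mM KCl at 20 °C and pH 7.8. Recovery above 100 mM is uncertain, so that needs its own titration.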